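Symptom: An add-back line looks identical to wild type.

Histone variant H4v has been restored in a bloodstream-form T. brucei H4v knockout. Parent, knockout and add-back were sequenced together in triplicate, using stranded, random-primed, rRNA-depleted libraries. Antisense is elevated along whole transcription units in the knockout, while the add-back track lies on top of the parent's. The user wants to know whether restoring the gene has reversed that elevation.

A flat track misleads when the library type cannot show the defect in question. This happens when base J peaks are sought in depleted libraries, whose 10–100 times higher baseline antisense probably conceals them. It also happens when the broad H4v effect is sought in poly(A) libraries, where it hardly appears. An uncharacterized mutant consequently needs both preparations.

Here the target is the broad H4v effect, and the libraries are depleted. They suit the question, and the knockout already serves as their positive control. Proceed with the existing data.

1. Tally reads on each strand across the chromosomes, beginning with 5 kb windows at 1 kb intervals. Enlarge the windows if counts are low, and use the orientation of each unit to identify its antisense strand.
2. Express the tallies per million mapped reads. Do not use unit interiors or summed antisense as the reference, because either would flatten the very increase being tested.
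3. Divide the knockout and the add-back by the parent, and draw both ratios with unit boundaries marked. Assess whole units separately from their ends.
4. Verify that sense coverage is comparable among the lines, apart from the manipulated gene, and that the replicates agree.
5. Judge the add-back against the knockout from this run. H4v loss typically gives a rise of roughly 1.6- to 2-fold, but that range is approximate, so the internal comparison is the better yardstick.
6. If the knockout is consistently raised and the add-back stays near a ratio of one, within replicate variation, accept the rescue.

Report that restoring H4v returns unit-wide, steady-state antisense to the parental level in rRNA-depleted RNA. The overlapping tracks are the expected appearance of successful complementation, and this conclusion requires no additional libraries.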